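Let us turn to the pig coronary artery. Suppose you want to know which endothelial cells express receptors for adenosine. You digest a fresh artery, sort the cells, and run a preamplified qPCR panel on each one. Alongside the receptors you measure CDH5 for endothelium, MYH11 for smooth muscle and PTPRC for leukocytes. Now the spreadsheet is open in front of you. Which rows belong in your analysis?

Most of you would delete every row with a MYH11 signal, and you might end up with an empty sheet. That vessel wall is largely muscle, and your assay detects tiny amounts of RNA. A yes-or-no call treats a trace in an endothelial cell as though it were full expression.

So measure real smooth muscle cells from the same artery, and plot their MYH11 Ct values beside those of your candidates. Are nearly all the candidates weakly positive? Then take the point halfway between the two medians. If it lies in a clear gap, keep the CDH5-positive cells whose MYH11 appears later or never. Mark overlapping cells as ambiguous. PTPRC, lacking widespread background, can still exclude by presence.

Next, get a second opinion from each lineage. Your cells should generally express endothelial ADGRF5 and ADGRL4, with little of the muscle genes LGR6 and MRGPRF, once you have validated these in pig. If both sets are strong, suspect a doublet.

The evidence here is sparse and comes from mouse aorta, so let your own plot decide whether to relax the filter.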